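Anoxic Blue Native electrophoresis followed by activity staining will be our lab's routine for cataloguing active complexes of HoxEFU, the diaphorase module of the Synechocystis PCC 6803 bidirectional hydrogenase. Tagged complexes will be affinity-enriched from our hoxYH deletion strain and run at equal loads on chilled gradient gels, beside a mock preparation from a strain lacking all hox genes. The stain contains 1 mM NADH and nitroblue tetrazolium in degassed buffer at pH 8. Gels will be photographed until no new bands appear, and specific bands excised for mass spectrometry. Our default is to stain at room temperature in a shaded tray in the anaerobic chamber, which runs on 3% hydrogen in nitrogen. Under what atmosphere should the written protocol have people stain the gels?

For the default to work, a band has to reflect NADH-driven tetrazolium reduction by a HoxEFU-containing complex, and the atmosphere must neither create nor suppress that signal.

Hydrogen is my first concern, because the chamber gas is a substrate for the intact enzyme. At 3%, roughly 20 µM will dissolve, and with long development an active hydrogenase could reduce the dye without NADH. But that needs a site that activates hydrogen. The NiFe site is in HoxH, which is deleted along with HoxY, and the flavin and iron–sulfur clusters of HoxEFU cannot substitute for it. Could another hydrogenase co-purify? Synechocystis PCC 6803 has no separate uptake hydrogenase or nitrogenase, and the material comes from that host. So neither the sample nor the mock has an enzyme to feed hydrogen into the stain.

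Could hydrogen reduce the dye directly? At room temperature it needs a catalyst, and the chamber's palladium sits in the gas circulation, out of contact with the tray. I see no route there, even with prolonged staining.

Next I should check whether the stain needs oxygen. Some tetrazolium staining runs through superoxide, but a reduced flavoprotein diaphorase can pass electrons straight to nitroblue tetrazolium. Air would add a competing acceptor and risk damaging the reduced clusters, so taking the gels out offers nothing.

That leaves background from developing until no new bands appear. Other NADH-oxidizing proteins may come through the enrichment, but the mock tests for those that bind independently of Hox, and mass spectrometry will show what is in the specific bands. Shading limits photochemical reduction, and NADH is reasonably stable at pH 8. None of this would improve under pure nitrogen, whereas removing hydrogen from the chamber would stop its catalyst from scavenging oxygen.

With these strains, a separate hydrogen-free enclosure would add handling without removing any source of false bands. I would keep the default and have the protocol say to stain at room temperature in a shaded tray inside the anaerobic chamber, under its usual 3% hydrogen in nitrogen.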